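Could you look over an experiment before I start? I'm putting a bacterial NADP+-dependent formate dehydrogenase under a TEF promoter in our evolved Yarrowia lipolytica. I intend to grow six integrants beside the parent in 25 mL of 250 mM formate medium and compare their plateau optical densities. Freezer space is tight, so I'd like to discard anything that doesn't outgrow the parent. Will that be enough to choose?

Hold on to them until you've compared them under antioxidant protection. In one evolved Yarrowia lineage on 300 mM formate, such an enzyme looks useless alone but gives about twice the final density when oxidative stress is relieved. Yours could behave similarly.

Confirm enzyme activity, then split all seven strains into replicated treatments. Vortex 25 µL of 10 g/L butylated hydroxytoluene (BHT) in acetone into each treated flask's medium, giving 10 mg/L. Controls get 25 µL of acetone. Look for integrants beating the treated parent, with their ratio to the parent increasing beyond replicate noise.

Different groups find that more NADPH pushes reactive oxygen species (ROS) in different directions, so measure yours: use 20 µM dichlorofluorescin diacetate for 30 minutes, then read 485/535 nm fluorescence per optical density.

Should BHT neither aid the integrants nor bring their ROS clearly under the untreated parent's, change protection. Should ROS fall that far without any advantage, seek another bottleneck. If they win only with BHT, freeze them, add SOD3 or GSR1 overexpression, and repeat the stain.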